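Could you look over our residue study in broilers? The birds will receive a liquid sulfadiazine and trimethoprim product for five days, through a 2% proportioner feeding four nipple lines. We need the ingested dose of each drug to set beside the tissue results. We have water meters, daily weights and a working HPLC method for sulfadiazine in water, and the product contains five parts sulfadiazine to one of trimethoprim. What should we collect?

Collect water at the nipples, and add a trimethoprim assay before you start. Dividing sulfadiazine by five assumes that both drugs survive the journey equally. Trimethoprim can arrive at roughly a twentieth of target while its sulfonamide partner arrives almost in full, probably through precipitation. Clean tissues could then simply mean that the birds swallowed very little.

1. Calculate each stock concentration as the drinking target divided by 0.02. Hold this fiftyfold concentrate in house water, at house temperature, for a full renewal interval and assay it. Looking uniform proves little.
2. Measure both drugs in the stock and at near and far nipples, before each renewal and about 1, 4, 8 and 12 hours later.
3. Divide each result by its target. If one drug stays low, try weaker stock at a higher pump setting and measure again.
4. For each drug, sum mg/L times L/kg drunk over the day's intervals.
5. Flush and keep sampling afterwards, since lingering trimethoprim could extend exposure into your withdrawal period.

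The evidence for such losses is narrow, so only your assays can show whether this product suffers them.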